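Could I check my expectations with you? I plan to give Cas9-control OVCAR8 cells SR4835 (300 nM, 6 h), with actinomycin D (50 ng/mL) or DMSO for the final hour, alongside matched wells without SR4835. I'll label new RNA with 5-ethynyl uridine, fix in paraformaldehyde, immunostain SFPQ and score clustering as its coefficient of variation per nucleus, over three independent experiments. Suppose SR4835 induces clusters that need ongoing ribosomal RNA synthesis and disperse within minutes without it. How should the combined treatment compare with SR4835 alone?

On your assumption, six hours of SR4835 should gather SFPQ into bright patches against dimmer nucleoplasm, raising the coefficient of variation above that of vehicle-treated cells. Actinomycin D at 50 ng/mL, about 40 nM, should shut down most RNA polymerase I transcription well within the hour. If the clusters then disperse in minutes, there is ample time for them to go before you fix, even though they have had five hours to form.

Actinomycin D is an intercalator, so could it move SFPQ by disturbing chromatin or other transcription? For that to upset the prediction, it would need to create new SFPQ structures or hold the existing ones together. Broad transcriptional shutdown can send SFPQ into perinucleolar caps, but that is usually produced with doses around 1 µg/mL or more, roughly twenty times yours. The heavily transcribed, GC-rich ribosomal genes are much more sensitive than most polymerase II genes, so a short, low dose is reasonably selective. Your wells with actinomycin D alone will show any effect it has on SFPQ by itself, and the ethynyl uridine will show the selectivity directly, provided the pulse comes late in that final hour. Nucleolar labelling should largely vanish, while nucleoplasmic labelling stays near the level in the corresponding DMSO wells. I don't see that concern changing the expectation.

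So the combined treatment should give a clearly lower SFPQ coefficient of variation than SR4835 alone, with more evenly stained nuclei. If dispersal is complete, the value should fall to about that of actinomycin D alone, which I would expect to be near the vehicle baseline.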